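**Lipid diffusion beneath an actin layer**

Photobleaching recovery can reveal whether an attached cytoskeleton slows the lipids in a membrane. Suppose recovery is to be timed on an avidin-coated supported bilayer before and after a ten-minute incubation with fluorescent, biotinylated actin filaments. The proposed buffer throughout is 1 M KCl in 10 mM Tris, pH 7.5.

Unchanged recovery would mean little here, because biotinylated actin scarcely binds avidin-coated bilayers at pH 7.5 in 1 M KCl. At 50 mM, it packs the surface within minutes.

Choose the KCl concentration by the anchoring protein: 50 mM for avidin, 1 M for native streptavidin, and either for neutravidin. Other loading conditions must give good coverage while a control pretreated with free biotin stays bare, and any later salt change calls for a fresh filament count. For this measurement, load, rinse and record both recovery curves at 50 mM.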